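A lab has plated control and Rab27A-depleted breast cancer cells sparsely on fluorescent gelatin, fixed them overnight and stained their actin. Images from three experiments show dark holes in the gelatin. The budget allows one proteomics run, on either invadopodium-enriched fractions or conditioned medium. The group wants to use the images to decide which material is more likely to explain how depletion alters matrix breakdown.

Start from how holes form. Invadopodia digest beneath cells, while secreted, vesicle-borne protease can digest elsewhere. Thus total spots = local + distant. Under-cell scoring drops the second term, and pooling dilutes whichever changes more.

Separate them with a filled actin mask. Local spots scale with degrading cells, so divide by that count. Distant spots scale with exposed gelatin, so divide by cell-free area, matching density and time.

Movement also leaves distant holes, so track both lines on the same gelatin. A mainly distant change without a corresponding speed change favours analysing the medium.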